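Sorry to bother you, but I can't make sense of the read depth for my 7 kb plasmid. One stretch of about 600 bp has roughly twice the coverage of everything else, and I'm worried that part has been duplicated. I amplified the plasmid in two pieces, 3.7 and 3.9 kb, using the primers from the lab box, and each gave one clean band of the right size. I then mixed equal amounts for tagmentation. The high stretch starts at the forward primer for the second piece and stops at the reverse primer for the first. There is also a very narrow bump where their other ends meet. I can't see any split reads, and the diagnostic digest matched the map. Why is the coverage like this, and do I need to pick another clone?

The high stretch is where your two PCR products overlap, and you don't need another clone. Your pieces add up to 7.6 kb from a 7 kb plasmid, so about 600 bp is present in both. When you mix equal amounts, that region contributes twice as many molecules to the library and gets twice the depth.

Three things support this:

1. The boundaries fall exactly at your primers, which a real duplication would have no reason to do.
2. Both products are the right size and the digest matches, whereas an extra 600 bp should have shifted a band.
3. There are no split reads, which you would expect at the new junction of a tandem duplication.

The narrow bump is most likely the same effect from a much shorter overlap at the other ends. You can confirm that by marking all four primers on your map.

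Provided the consensus matches your reference, carry on with this clone. Bear in mind that bases under a primer reflect the oligo unless the other product also reads through them, so the short junction may be less well verified. If it lies in something important, one Sanger read across it on the original plasmid will cover it. Next time, you can tagment the miniprep directly for more even coverage without the amplicon step.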